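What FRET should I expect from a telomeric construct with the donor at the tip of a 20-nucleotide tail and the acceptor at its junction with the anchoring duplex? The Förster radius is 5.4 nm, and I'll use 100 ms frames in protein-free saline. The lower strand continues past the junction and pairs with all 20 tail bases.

One dye pair is being used to describe a shape, which can mislead when a moving end has somewhere else to go. A protein-bound, single-stranded overhang, for example, can loop toward the duplex interior while a junction acceptor registers little of the movement.

That requires a tail able to double back. Yours is continuous double helix, and 20 base pairs is far below DNA's persistence length of about 150. It will behave as a short rod.

Expect one steady, low population. The labels are about 6.8 nm apart, so E = 1/[1 + (6.8/5.4)^6] gives roughly 0.2, with some shift from linkers and dye orientation. There is no hidden loop for other acceptor positions to find. Use the single construct, apply your usual corrections, and read the low signal as extension.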